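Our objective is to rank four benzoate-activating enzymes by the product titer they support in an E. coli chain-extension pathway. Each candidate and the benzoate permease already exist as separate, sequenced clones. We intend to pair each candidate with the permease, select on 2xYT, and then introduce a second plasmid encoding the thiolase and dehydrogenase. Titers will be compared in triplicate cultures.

Uninduced cells on rich medium can still import and activate traces of benzoate. Our pairs could thus trap CoA as benzoyl-CoA, leaving only broken clones to rank. We will therefore build the thiolase and dehydrogenase into each permease-activator plasmid from the outset. Their products hydrolyze more readily, and even slow CoA release may suffice, making these larger plasmids easier to recover. Because this mechanism is inferred from qualitative evidence, recovery alone will not qualify a strain. Each must demonstrate uptake and thioester formation before its titer enters the ranking.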